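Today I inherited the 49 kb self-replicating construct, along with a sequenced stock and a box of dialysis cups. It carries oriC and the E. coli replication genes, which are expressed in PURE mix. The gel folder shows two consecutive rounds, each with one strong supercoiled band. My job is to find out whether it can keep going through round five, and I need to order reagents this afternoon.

Two tidy lanes don't justify carrying on unchanged, because small competitors can surface later. Still, shared proteins don't doom a bulk reaction. Those competitors have to form first, probably from broken DNA that gets rejoined.

I'll order dextran 200,000 and restart from stock, keeping it at 8% (w/v) inside and outside every cup. Restarting matters because dextran isn't known to clear existing deletions. Since its benefit could vary between constructs, I'll also take untreated cups through round five. I'm looking for steady full-length amplification with nothing building up underneath.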